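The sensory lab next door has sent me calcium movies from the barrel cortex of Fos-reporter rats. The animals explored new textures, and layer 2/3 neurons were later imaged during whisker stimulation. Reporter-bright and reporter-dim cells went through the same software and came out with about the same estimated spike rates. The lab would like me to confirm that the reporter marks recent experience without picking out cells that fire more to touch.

I cannot confirm that until I know whether a spike produces equal fluorescence in both groups. In mouse CA1 slices it does not: Fos-induced pyramidal cells give smaller transients than non-induced cells for the same spikes. Shared settings probably undercount them, so equal estimates there suggest higher or differently patterned Fos-high firing. Their kinetics and intrinsic electrophysiology are similar, which means that checking decay times here would settle nothing.

That evidence is narrow and the mechanism is unknown. I cannot assume that it carries over to rat cortex, this reporter or this indicator. It does give me a reason to test the software's assumption.

The essential job is to image neighbouring bright and dim cells during current-clamp recording, with the indicator expressed just as it was for the movies. I will evoke counted spikes, both singly and in bursts, and compare peak ΔF/F, integrated ΔF/F and decay for each count. From these I get g, the bright cells' integrated signal per spike divided by that of the dim cells.

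Provided responses are roughly linear, the bright-to-dim firing ratio is the corresponding ratio of integrated ΔF/F per second divided by g. I will propagate the uncertainty in both quantities across rats, and quote a range if g depends on spike count. With equal signals, a g near one would support the lab's reading, whereas a lower g would point to extra firing in bright cells.

Next I will add noise to the calibration traces until they resemble the movies, run the lab's software, and compare the share of spikes found in each group. A threshold could discard small transients unevenly. For the movies themselves, I will list transient rate, amplitude, duration and integral separately.

For now, I will reply that inferred rates are similar and that signal per spike remains untested. Distinguishing spike number from pattern during touch would require electrical recordings in the animals.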